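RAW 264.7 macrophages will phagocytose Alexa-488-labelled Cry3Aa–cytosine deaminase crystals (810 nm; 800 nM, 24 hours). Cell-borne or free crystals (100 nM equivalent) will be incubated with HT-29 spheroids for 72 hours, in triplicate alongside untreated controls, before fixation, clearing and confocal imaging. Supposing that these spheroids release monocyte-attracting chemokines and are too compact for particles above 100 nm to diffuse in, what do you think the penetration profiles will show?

I start with size: at 810 nm, free crystals are eight times the diffusion limit, so getting inside requires active transport. Macrophage delivery borrows from monocyte recruitment, which relies on chemokine sensing and the ability to squeeze between cells. Do loaded RAW cells retain those properties?

They are a mouse line and less migratory than fresh monocytes, but several human monocyte chemokines act on mouse receptors. A heavy crystal load could slow them further. Still, submicron cargo is small beside the nucleus they already have to move, and covering 100 µm in 72 hours takes only about 1.4 µm per hour. Loading would have to nearly immobilise them to erase the contrast, which seems unlikely.

I also wonder whether the signal will last. Division dilutes the label per cell, but Alexa-488 tolerates acidic phagosomes, and clearing should reduce signal loss with depth.

I expect free crystals to give a surface rim that falls quickly to untreated background. Cell-borne crystals should give patchy fluorescence substantially deeper, probably tens of micrometres or more, strongest in the outer layers and sparser towards the core. That would show macrophage-assisted penetration of the label, with enzyme activity at depth remaining a separate measurement.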